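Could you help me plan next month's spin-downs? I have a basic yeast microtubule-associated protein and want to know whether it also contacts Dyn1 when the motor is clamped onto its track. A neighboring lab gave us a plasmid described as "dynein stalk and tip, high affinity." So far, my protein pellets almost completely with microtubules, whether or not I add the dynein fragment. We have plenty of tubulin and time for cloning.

Settle what the plasmid encodes before tackling the background.

1. Sequence it. A seryl-tRNA synthetase (SRS) fusion of 3015–3309 behaves as the weak 89:82 stalk register, whatever its label says, and can understate recruitment.
2. Build a strong binder by placing Dyn1 3097–3220 between SRS's outgoing helix (23 residues) and return helix (29 residues), with no linkers. Confirm a microtubule Kd around 1 µM. If you need the stalk, disulfide-link 3019–3309 through K3077C/A3250C and work without reductant.
3. Remove the background, since your protein pellets regardless of dynein. If it binds tubulin's tails, digest the microtubules with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C. Confirm that it no longer binds alone. Dynein will still attach.
4. Vary the fusion at one partner concentration, and graph pelleted partner against pelleted fusion. Run kinesin–SRS to detect scaffold binding. Cross-check by fluorescence microscopy, where this readout was established.
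5. Test any apparent state preference on the whole motor domain, without nucleotide and with ATP plus vanadate.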